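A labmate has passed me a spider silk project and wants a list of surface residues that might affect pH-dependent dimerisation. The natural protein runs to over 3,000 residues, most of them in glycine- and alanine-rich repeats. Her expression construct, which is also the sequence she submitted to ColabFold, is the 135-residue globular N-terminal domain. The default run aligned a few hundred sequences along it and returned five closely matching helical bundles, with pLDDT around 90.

Silk and a default search make me think of missing alignments. MMseqs2 can cover a terminal domain while finding almost nothing for the adjoining repeats, leaving AlphaFold2 to render them as coil. When that happens, the right response is to examine depth at each position and try Jackhmmer on the unmasked sequence.

But her construct contains none of the repeats. Both the experiment and the prediction concern an ordinary globular domain, which is aligned throughout and confidently folded. I have no reason to replace the search.

I will take the best-ranked model and compare it with solved dimers of spider silk N-terminal domains to locate the likely interface. Next I will list the charged residues on that face, giving priority to conserved acidic ones and checking their local confidence. AlphaFold2 does not model a chosen pH, so she will need to test the shortlist by measuring dimerisation of the variants across her pH range. My summary will state that the model covers only this domain.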